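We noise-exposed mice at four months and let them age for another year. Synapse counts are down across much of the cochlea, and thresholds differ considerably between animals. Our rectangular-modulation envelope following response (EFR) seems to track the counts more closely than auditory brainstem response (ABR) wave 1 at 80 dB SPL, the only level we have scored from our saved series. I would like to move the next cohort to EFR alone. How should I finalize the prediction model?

Before dropping the ABR, score your saved 60 dB SPL traces. The EFR's lead may come from the level you chose. Although 80 dB is meant to limit outer hair cell influence, 60 dB predicts widespread loss better even with mixed thresholds. Expect about half a synapse less error, enough to roughly tie a good EFR.

1. Check that wave 1 is measurable at 60 dB in your poorest ears, then score 70 dB too.
2. For each level separately, fit synapses = b0 + b1 × amplitude, matching frequencies. Growth slopes are unlikely to help.
3. Include distortion product otoacoustic emission (DPOAE) threshold in the EFR model. It is optional for wave 1.
4. Compare root-mean-square errors by repeated ten-fold cross-validation, grouping by mouse and choosing the level within training folds. Any model you keep must beat intercept-only and DPOAE-only fits.

If the gap closes, ABR alone will do, since combining the two gains little. Support for 60 dB comes from a single strain, so let this check decide.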